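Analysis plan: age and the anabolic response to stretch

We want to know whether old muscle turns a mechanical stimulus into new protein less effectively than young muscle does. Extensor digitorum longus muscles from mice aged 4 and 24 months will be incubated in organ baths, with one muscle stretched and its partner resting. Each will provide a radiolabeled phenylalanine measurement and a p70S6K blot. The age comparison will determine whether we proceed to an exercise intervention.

An age deficit can be estimated only if the bath lets young muscle respond, so all incubations will use high-glucose DMEM (25 mM glucose). In Krebs-Henseleit buffer, even with glucose and 1× MEM amino acids, stretch can activate mTOR without detectably raising synthesis. Both ages could then look alike, and healthy blots would lend credibility to a false conclusion.

After 30 minutes of preincubation, muscles will undergo 90 minutes of intermittent 15% stretch or rest. The last 30 minutes will include 10 µCi/mL ³H-phenylalanine at 2.7 mM total phenylalanine. Synthesis will be calculated as protein cpm/mg divided by the product of medium cpm/nmol phenylalanine and 0.5 hours.

Because support for this medium comes from one laboratory, a pilot in young mice must first show increased incorporation. Phosphorylation alone will not qualify. The pilot's effect and variance will inform the sample size.

The primary test will be the age-by-stretch interaction, with mouse as a random effect. Signaling will be a secondary outcome, measured in the same medium.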